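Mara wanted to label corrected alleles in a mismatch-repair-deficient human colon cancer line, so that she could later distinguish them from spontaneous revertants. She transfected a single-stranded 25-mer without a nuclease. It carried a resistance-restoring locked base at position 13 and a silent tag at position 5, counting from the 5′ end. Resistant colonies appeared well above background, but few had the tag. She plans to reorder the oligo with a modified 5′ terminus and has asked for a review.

A terminal modification is unlikely to help. The tag is probably lost to an internal cut after annealing, and any cut between the two changes discards it. Mara should keep the tag as ordinary DNA and make linkages 5–6, 6–7 and 7–8 phosphorothioate, leaving the rest phosphodiester. The block must start right at the tag, because moving it inward leaves cleavable bonds in between. This can turn a small tagged minority into a large majority. The evidence comes from one mouse reporter, so she should compare protected and plain oligos in her human line.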